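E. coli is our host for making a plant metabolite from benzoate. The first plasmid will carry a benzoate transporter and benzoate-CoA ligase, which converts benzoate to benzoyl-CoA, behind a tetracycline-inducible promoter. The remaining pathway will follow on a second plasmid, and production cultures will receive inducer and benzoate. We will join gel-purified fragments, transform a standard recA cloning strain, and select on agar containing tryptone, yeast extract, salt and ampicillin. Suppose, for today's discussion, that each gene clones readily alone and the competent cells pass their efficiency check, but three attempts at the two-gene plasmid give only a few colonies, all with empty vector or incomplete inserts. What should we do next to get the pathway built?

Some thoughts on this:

Poor transformation is an unlikely explanation when your cells pass their check and each gene clones readily. Joining an extra fragment lowers efficiency, so assembly failure remains possible, but the recA host makes homologous recombination an unlikely source of deletions. Recovering only empty or incomplete plasmids three times suggests that cells receiving the complete one may not survive.

Could either protein be toxic alone? Transporters can stress membranes, and tetracycline promoters leak a little, but your single-gene clones are tolerated. Their combined protein burden should also be small without inducer. What the pair uniquely provides is a working route that imports benzoate and converts it to benzoyl-CoA. E. coli has no dedicated pathway to consume that product, and your downstream enzymes are absent. It could accumulate, inhibit enzymes and trap the coenzyme A needed for central metabolism.

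That requires substrate, and you have added no benzoate. However, yeast extract and tryptone are undefined, and yeast extract in particular can carry traces of benzoate and related aromatic acids. Traces could suffice, because a newly transformed cell has a tiny coenzyme A pool and an enormous volume of agar to draw from. A transporter feeding a ligase would keep pulling substrate in, even at low expression. Your plates could therefore be selecting against the correct construct. Tighter repression would slow this process, while removing the substrate should stop it.

I would repeat the same assembly, but recover, select and propagate the cells in defined glucose minimal medium without yeast extract or tryptone, supplying your strain's required nutrients and using ampicillin after recovery. Plate part of that transformation on your usual agar, since intact clones appearing only on defined medium would support this explanation. Then keep the strain on defined medium until the second plasmid is present to consume benzoyl-CoA. I think medium-fed toxicity is the most likely cause, though it is unproven, and this change tests it while giving you a good chance of getting the plasmid.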